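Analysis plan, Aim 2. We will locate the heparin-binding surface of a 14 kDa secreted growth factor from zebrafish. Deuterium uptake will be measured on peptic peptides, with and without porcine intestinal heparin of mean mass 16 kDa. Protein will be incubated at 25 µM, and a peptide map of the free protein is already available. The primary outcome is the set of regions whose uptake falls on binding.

Conventionally, ligand is added to saturation, but long heparin chains gather multiple proteins, so even equimolar amounts can protect everything and destroy coverage. We will therefore begin at five proteins per chain (0.08 mg/mL heparin), alongside 2:1 (0.20 mg/mL) and heparin-free samples. Deuterated pilots will include a 15-second exposure, because protection may fade later. The primary analysis will use the lowest dose giving reproducible, localized protection with good coverage. Global protection or peptide loss will prompt less heparin, and no change will prompt gradual increases. Because findings differ between laboratories, the analyst must verify the ratio.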